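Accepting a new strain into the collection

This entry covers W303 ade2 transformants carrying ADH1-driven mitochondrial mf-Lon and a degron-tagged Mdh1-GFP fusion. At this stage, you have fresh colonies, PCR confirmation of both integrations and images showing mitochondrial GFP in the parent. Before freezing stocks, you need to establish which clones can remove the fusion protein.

Most people would image log-phase cells in adenine-supplemented YPD. That can reject good clones, because degradation requires adenine shortage and slowing growth.

1. Inoculate synthetic complete medium containing 19 mg/L adenine, so that the supply runs out. Using 50 mg/L blocks degradation.
2. Shake at 30°C for 16–18 hours. Never dilute back, as fresh medium restores adenine.
3. Look for red cells, since the pigment signals adenine depletion.
4. Score GFP loss against equally aged protease-free and degron-free cultures, because untagged mitochondrial GFP brightens under these conditions.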